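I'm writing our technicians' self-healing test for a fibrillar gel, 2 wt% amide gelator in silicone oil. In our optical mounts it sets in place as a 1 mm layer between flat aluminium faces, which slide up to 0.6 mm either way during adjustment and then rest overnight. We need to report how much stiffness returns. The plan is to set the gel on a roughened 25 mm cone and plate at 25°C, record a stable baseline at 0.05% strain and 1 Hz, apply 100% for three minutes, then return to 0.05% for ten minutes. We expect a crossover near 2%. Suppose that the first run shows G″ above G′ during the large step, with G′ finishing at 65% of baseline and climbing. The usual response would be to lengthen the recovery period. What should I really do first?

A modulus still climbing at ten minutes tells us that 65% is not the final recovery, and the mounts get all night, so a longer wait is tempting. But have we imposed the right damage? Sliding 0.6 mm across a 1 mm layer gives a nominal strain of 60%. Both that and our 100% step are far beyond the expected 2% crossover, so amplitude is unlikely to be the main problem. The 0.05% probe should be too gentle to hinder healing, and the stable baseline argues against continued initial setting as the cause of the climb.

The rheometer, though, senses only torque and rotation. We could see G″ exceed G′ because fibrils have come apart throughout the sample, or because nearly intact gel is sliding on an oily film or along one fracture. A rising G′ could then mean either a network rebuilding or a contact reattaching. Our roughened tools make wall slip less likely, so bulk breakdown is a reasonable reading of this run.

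Does the gel meet anything harsher at some other point in its life? Spreading it or squeezing it into the gap could impose strains far above 100%, and recovery from our step would not tell us how it heals after that. But it sets in place, so adjustment is the only deformation we have to cover. If it slipped against the aluminium, the bulk would be strained less than the nominal 60%. Our step therefore already exceeds the strain across the layer in service, and we have no reason to raise it.

The remaining mismatch is time. We allowed ten minutes, the mounts get all night, and an early climb cannot tell us where the modulus will finish.

We should lengthen the recovery, as usual. On a freshly set sample, we keep the baseline and the three minutes at 100%, then follow G′ at 0.05% and 1 Hz until it levels off or reaches the length of the overnight rest, about 16 hours. That duration becomes the fixed wait in the technicians' method. They should report recovered G′ as a percentage of the original baseline, with the strain and both times stated, and repeat any run in which the rim shows torn or expelled gel.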